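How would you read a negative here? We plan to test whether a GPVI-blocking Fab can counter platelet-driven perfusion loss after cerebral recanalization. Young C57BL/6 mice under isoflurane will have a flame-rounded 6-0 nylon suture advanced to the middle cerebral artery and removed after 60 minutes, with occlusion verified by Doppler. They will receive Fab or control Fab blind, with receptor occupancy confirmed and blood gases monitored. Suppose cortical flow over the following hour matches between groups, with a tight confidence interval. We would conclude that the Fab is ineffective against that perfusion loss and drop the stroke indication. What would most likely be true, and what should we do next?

I start with whether the Fab gets a fair chance. Confirmed occupancy rules out underdosing, blinding limits bias, and blood gases cover carbon dioxide effects. Isoflurane dilates cerebral vessels and could soften a difference, though I doubt it would hide extensive plugging. A tight interval would therefore convince me that cortical flow really was similar.

But what is obstructing the artery? It is nylon, and at 60 minutes it leaves the animal in one piece. In a patient, lysis or retrieval can leave residual thrombus that recruits fresh platelets, while fragments travel downstream. Pulling a suture largely bypasses both routes. The tip can scrape endothelium and expose collagen, but nothing here shows that this causes enough thrombosis to limit flow.

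Then I consider what reaches the measurement. It covers one hour in cortex, which has collateral supply, and misses the striatum and anything that develops later. Flow may well remain low, but constriction, swelling and stalled leukocytes can all cause that without GPVI. Doppler verification establishes ischemia without establishing a platelet contribution afterward. If the controls have little platelet-driven loss, even a perfect Fab would produce matching curves.

I think the most likely truth is that this preparation offered the Fab little to prevent during that hour. I am moderately confident of that explanation, and much more confident that the negative would not justify dropping stroke.

I would next test the Fab in a model with a real thrombus, such as local thrombin occlusion of the middle cerebral artery followed by alteplase, first confirming by imaging that controls accumulate platelets and lose perfusion after reopening. A tight null under those conditions would be a sound reason to abandon the perfusion claim.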